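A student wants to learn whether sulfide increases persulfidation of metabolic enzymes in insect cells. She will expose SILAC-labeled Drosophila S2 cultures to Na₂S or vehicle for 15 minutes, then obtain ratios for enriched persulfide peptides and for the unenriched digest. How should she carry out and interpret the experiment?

A rushed conclusion could mistake flat ratios for proof that fly cells cannot respond to sulfide.

**1. Why can't she assume that the treatment induces persulfidation?**

In human HEK293 cells, sulfide salts at 200 μM for half an hour leave almost every site without a measurable gain, while polysulfide increases nearly all those quantified. Yet the salts raise total persulfidation in several other cell types over 1 to 24 hours. Why labs' results differ is unknown, so she must check S2 cells herself.

**2. What should she run first?**

She should pilot Na₂S against vehicle, adding Na₂S₄ as a positive control. Each site's ratio should be divided by the median ratio of cysteine-free peptides in the unenriched digest, which preserves any broad increase.

**3. How does the outcome determine her next step?**

Two flat donors call for checking reagents, enrichment and normalization. A response to polysulfide alone calls for trying other sulfide doses and times, or measuring total persulfidation. If Na₂S raises the signal, she should proceed to the full experiment.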